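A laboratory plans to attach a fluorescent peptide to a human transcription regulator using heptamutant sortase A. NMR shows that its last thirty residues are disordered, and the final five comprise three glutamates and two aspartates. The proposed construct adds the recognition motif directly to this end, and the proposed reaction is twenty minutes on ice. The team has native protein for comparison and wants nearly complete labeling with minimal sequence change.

**What should change in the construct, and why?**

Add one glycine between the native end and the motif, keeping the usual glycine after the motif too. Disorder makes the site accessible, but a neighboring acidic stretch can still make ligation sluggish and partial. A ten-residue glycine-serine spacer works faster, potentially within half an hour, but sacrifices more native character.

**How should the team choose the incubation?**

They should expect a minimal spacer to need hours at room temperature, so twenty cold minutes will probably fall well short. They should pilot the actual dye concentration and measure intact masses every 30 minutes for four hours. Conversion is product area divided by the combined product, substrate and hydrolysis areas, with adducts assigned to their parents. They should stop when it no longer rises.

**What remains uncertain?**

The guidance comes from very few proteins and conditions, and charge has not been proved to be the cause. The pilot checks whether it applies here, while comparing NMR spectra of product and native protein checks whether the addition disturbs the tail.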